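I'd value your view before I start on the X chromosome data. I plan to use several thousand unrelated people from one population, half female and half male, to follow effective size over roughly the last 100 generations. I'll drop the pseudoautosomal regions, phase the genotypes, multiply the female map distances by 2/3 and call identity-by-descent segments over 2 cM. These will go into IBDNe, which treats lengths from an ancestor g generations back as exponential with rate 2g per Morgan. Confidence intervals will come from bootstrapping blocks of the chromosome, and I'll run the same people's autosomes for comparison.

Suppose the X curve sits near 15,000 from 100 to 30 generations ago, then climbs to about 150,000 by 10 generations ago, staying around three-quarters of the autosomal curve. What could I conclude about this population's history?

My first question is whether one average recombination rate can represent X lineages that pass through different numbers of females. Because a male's X always comes from his mother, male transmissions cannot be consecutive, which keeps the female share close to two-thirds. For an ancestor ten generations back, I get roughly 13 female meioses out of 20, with a standard deviation just over one, and the relative spread shrinks further back. That should alter the counts of the short segments that dominate the data by a few percent at most, far too little to create tenfold growth.

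I also wonder how much one chromosome can say about sex ratio. An X-to-autosome ratio of 0.75 corresponds to equal effective numbers, but two females per male gives only about 0.84, so modest imbalances could sit within the bootstrap intervals.

I would conclude that effective size was roughly stable from 100 to 30 generations ago, then grew about tenfold by 10 generations ago, averaging roughly 12% per generation. The corresponding autosomal sizes are about 20,000 and 200,000. Their agreement supports a real expansion, with approximately dated boundaries and no evidence of a strong, sustained difference between female and male effective sizes.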